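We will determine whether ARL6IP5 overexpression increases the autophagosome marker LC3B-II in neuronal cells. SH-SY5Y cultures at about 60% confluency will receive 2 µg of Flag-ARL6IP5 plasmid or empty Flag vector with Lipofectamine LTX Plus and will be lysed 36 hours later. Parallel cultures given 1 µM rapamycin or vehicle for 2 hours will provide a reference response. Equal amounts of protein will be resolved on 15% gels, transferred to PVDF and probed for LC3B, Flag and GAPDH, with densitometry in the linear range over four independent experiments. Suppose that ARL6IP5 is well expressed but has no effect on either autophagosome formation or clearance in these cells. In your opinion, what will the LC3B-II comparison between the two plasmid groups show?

LC3B-II normalized to GAPDH should be essentially the same in the two plasmid groups, giving an ARL6IP5 to empty-vector ratio close to 1, with ordinary blot-to-blot scatter across the four experiments.

The amount of LC3B-II reflects the balance between its production as autophagosomes form and its removal as they are cleared. If ARL6IP5 alters neither process, the steady-state level has no reason to change, however strong the Flag signal.

Cationic lipid transfection can itself stimulate autophagy, so it is reasonable to ask whether this would raise the band. It may, but both groups receive the same reagent and the same mass of DNA and are lysed at the same 36-hour point. Any such increase will be shared. To separate the groups, the transfection stress would have to differ substantially between the two plasmids, and nothing in this design suggests that it would. Both might sit above untransfected cells while still matching each other, which makes empty vector the right comparator.

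On the 15% gel, expect LC3B-I at about 16 to 18 kDa and LC3B-II at about 14 to 16 kDa, with the Flag-ARL6IP5 band only in cultures given that construct. Rapamycin should raise LC3B-II relative to its own vehicle control, although the response after 2 hours may be modest. The design is suitable for the stated question and should correctly report no increase attributable to ARL6IP5.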